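A sediment chemist would naturally assume that extraction merely moves a pollutant from mud into solvent. Yet accelerated extraction also helps turn the brominated compound 6'-OH-BDE 100 into another form, probably by rearrangement. The new peak looks like interference, and ignoring it understates recovery.

Biochemists place similar faith in returning copper and zinc to the enzyme SOD1. Activity comes back, but cysteines can be oxidized along the way, possibly explaining a resistance to clumping that gets attributed to the metals. Each procedure changes the molecule more than its user intends.

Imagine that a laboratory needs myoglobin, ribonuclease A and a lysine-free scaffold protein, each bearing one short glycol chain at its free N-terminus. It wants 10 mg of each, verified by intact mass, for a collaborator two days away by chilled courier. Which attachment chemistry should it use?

Any choice exposes the whole protein, just as extraction and metal loading expose whole molecules. Here, however, a wrong product can weigh exactly what the right one does, so the shipment could appear purer than it is.

Although 2-pyridinecarboxaldehydes are sensible first candidates, they can leave persistent off-terminus adducts even without lysine. How often is unknown, but counting one label cannot locate it, and neither selectivity nor durability transfers reliably between proteins. The laboratory should screen several reagents on each, starting with 50 µM protein and 100 equivalents at pH 7.5 and 37 °C for 23 hours. It should dialyze, map attachment sites wherever multiple labels survive, and buy whatever leaves the most single, terminal label after two cold days.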